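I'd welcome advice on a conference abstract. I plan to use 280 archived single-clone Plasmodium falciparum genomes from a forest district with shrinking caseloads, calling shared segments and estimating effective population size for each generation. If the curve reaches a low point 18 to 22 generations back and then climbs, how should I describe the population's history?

Be wary of that low point, because IBDNe often produces it without any bottleneck. In simulated shrinking populations, it arises partly from segments with ancestors under 1.5 generations ago, and discarding those greatly reduces it. Your archive can't supply segment ages, and lengthening the cutoff to 4 cM preserves these long segments.

Outcomes vary among labs, so fit a matching simulated smooth decline with and without them. In the abstract, describe the overall trend and call the low point a possible artifact, unless independent evidence confirms a bottleneck.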